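Feeding trials are meant to tell insect farmers which diet grows the best larvae. Moist feeds heat themselves on different schedules, however, so boxes that are far apart in temperature midway can match at harvest. The final reading conceals the overheating, as any last look conceals a difference that has already closed.

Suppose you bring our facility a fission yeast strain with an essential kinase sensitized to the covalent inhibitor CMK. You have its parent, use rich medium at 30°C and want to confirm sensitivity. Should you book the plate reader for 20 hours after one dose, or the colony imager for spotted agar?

The reader would judge one brief intervention by many hours of growth, giving the treated cells time to regain their pace. Its fitted rate could mislead like the harvest thermometer, making your strain seem resistant. In budding yeast, CMK inhibition in liquid can ease within about one cell cycle, probably because kinase is replaced as free drug runs down. Reports are mixed, and for fission yeast this is only a suspicion.

The farmer can simply measure more often, but you also need the effect to last. We recommend the imager, since agar can sustain inhibition for days in budding yeast. Start with 10 µM CMK and a 0.1% DMSO control, spot both strains in threefold dilutions down to separate colonies, and titrate if ambiguous. Before relying on liquid, check substrate phosphorylation before dosing, at 15 minutes and through one cell cycle.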